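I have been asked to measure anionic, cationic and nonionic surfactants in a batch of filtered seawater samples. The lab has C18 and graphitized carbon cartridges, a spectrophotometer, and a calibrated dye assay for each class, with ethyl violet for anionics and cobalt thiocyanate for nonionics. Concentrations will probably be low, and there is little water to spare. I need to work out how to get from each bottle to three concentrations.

A hasty result would show too little cationic surfactant, perhaps none, because I would have pooled the two eluates to gain signal. C18 mainly recovers anionics and nonionics, while carbon mainly recovers cationics and nonionics, and I need that separation. Anionics mask cationics, probably by pairing with them so that the dye cannot bind, and a severalfold excess can hide them entirely. Cationics also inflate the nonionic reading. So I will assay the extracts separately and add only the results.

I will pass 100–200 mL through C18, collect the flow-through and load it onto carbon. Each cartridge gets eluted into its own vial with 8 mL of acetonitrile. After drying under nitrogen, I will redissolve each residue in a measured volume of ultrapure water, about 4 mL.

Can I skip any assays? No, because the separation is only partial. From each extract I need 1.1 mL for anionics, with sodium sulfate in the assay, 1.1 mL for cationics and 1.5 mL for nonionics. Each cartridge also needs procedural blanks.

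Each extract's concentration is C = D × (A − A_blank)/m, where A is absorbance, m is the calibration slope and D is any dilution beyond that of the standards. The seawater concentration of each class is then (C₁V₁ + C₂V₂)/V_sample, where V₁ and V₂ are the redissolved volumes.

Some masking could remain, so I will spike a replicate of each extract with cationic standard. If little comes back, a nondetect does not establish absence. I will also flag nonionic values wherever the same extract holds comparable amounts of cationics.

Finally, I could lose half or more of the cationics, so I will report them as likely underestimates. That expectation rests on only a few model surfactants and is no correction factor. I will carry a mixed standard in salt water through everything and report my own recoveries.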